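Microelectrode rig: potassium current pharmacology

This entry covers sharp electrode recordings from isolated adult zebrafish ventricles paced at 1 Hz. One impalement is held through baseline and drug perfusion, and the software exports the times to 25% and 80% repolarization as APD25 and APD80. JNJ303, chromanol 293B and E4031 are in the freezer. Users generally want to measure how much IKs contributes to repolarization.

Most people first apply 10 µM JNJ303 and read any APD80 increase as IKs. However, that dose scarcely touches zebrafish Kv7.1/KCNE1, making the increase probably off-target.

1. Include chromanol, which does inhibit this channel, and time-matched controls, which reveal drift.
2. Compare APD80 − APD25 before and after treatment, because losing IKs slows late repolarization.
3. Repeat after 30 minutes in 10 µM E4031, keeping it present, because IKs matters more without IKr.
4. Credit IKs only if the interval lengthens and E4031 amplifies the prolongation. Expect neither from JNJ303, though small effects can escape detection.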